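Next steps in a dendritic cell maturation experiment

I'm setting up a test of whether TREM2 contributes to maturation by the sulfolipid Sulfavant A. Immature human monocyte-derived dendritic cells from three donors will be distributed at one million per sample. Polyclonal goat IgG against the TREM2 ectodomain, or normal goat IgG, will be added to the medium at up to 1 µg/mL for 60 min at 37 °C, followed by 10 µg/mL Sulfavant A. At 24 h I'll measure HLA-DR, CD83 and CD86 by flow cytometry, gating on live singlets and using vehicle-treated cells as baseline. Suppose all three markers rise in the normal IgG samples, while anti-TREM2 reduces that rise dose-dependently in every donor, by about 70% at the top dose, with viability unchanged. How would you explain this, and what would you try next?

The cytometer reports staining antibody bound to HLA-DR, CD83 and CD86 on living cells. Anti-TREM2 is unlikely to mask three unrelated proteins, unchanged viability argues against selective death, and normal goat IgG covers general immunoglobulin effects. If TREM2 had no influence on the response, both antibody groups should rise alike.

A bivalent polyclonal antibody could, however, cross-link TREM2 and mature the cells itself. That would add to marker expression, whereas the observed levels fall with dose against a common vehicle baseline. Antibody-driven maturation therefore cannot reasonably account for a 70% reduction, and a small amount would tend to understate the blockade.

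Alternatively, engaging TREM2 might dampen maturation by any stimulus. This would require strong general suppression, which is possible but less economical than interference with a lipid-sensing receptor's response to a lipid. Antibody-induced internalisation would also remove available receptor and support the same interpretation as blockade.

The likeliest explanation is that TREM2 contributes substantially to Sulfavant A-induced maturation. The remaining 30% could reflect incomplete blockade or another pathway, and direct binding is not yet shown. The most useful next step is TREM2 knockdown or knockout, which should blunt the response without antibody. Alongside it, antibody alone should leave the markers near baseline, and maturation by an unrelated stimulus such as LPS should largely survive blockade. A TREM2–DAP12 reporter, early SYK phosphorylation and a binding assay would then test direct engagement, while T-cell stimulation would establish functional maturation.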